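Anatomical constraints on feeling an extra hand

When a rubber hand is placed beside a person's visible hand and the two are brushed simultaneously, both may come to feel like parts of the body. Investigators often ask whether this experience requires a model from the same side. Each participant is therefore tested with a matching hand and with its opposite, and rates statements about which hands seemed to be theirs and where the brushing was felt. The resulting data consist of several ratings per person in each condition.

These statements measure experiences that can come apart. An opposite-sided model weakens ownership, but the sensation of being touched on two hands may persist at nearly full strength. A single illusion index thus mixes responsive items with unresponsive ones, and can lose about half the statistical power. That such an index works for asynchronous brushing or a rubber foot does not make it suitable here.

The test of side should use ownership items only, at least one of which avoids the words "left" and "right". For each of the n participants, calculate D as matching ownership minus opposite ownership. The standardised effect is dz = mean(D)/SD(D), and the paired statistic is t = dz × √n, with n − 1 degrees of freedom. Expect a moderate effect, requiring a sample in the mid-twenties or larger.

Duplicated touch is reported separately and should never be read as proof of ownership. Its apparent indifference to side is not firmly established, and investigators can assess it with an equivalence test against a prespecified margin.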